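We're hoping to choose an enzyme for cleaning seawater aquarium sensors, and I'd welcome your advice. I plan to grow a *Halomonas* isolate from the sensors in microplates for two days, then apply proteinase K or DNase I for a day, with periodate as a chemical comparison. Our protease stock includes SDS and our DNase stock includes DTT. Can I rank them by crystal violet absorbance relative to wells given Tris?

Change the controls before ranking anything. Against Tris, you would be crediting each enzyme with whatever its detergent or reducing agent does.

Allow for readings that climb, too. With *Tetragenococcus halophilus* grown for two days in 6% salt, a day of periodate or of proteinase K with SDS intensifies staining, while DNase I with DTT weakens it. Your *Halomonas* may respond differently, so test all three as follows.

Make a duplicate of each stock solution with only the enzyme or periodate left out. Dose neighbouring wells with equal volumes of the stock or its duplicate, process the whole plate identically, and subtract the blank. Then calculate treatment minus control for each pair.

A positive difference for proteinase K means that the enzyme itself increases staining. It doesn't establish that fouling increased or that the film lacks protein, because absorbance also depends on how readily the residue takes up dye. A negative difference should go into your table as reduced staining. Take forward whichever enzymes read below their own buffers.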